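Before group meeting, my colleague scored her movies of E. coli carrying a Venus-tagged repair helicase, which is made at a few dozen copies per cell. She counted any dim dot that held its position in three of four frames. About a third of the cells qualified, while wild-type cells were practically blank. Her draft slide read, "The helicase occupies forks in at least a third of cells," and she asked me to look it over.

I advised holding the slide, because Venus by itself can produce about that many apparently immobile dots, even at fork-like positions. Her percentage is therefore no lower bound. Not every lab sees this background, so she should test a strain making unfused Venus from the helicase's own promoter and translation signals. Only a surplus over that strain, beyond replicate scatter, supports binding. Washed stationary-phase cells will show whether the surplus needs replication. Tagged subunits of known stoichiometry will set her detection limit, which she should quote if no surplus appears.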